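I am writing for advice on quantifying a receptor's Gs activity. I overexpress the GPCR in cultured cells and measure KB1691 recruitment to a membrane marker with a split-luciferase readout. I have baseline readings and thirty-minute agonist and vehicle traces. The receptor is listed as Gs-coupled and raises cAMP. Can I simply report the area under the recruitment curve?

That area may overstate Gs, because KB1691 also responds when a receptor activates Gq/11, and a cAMP rise does not exclude this. Repeat the assay with Gq/11 blocked by 1 µM YM-254890, added 30 minutes ahead and maintained until the last reading. Run matched DMSO wells alongside. Within each condition, divide by baseline and take agonist minus vehicle. The inhibited curve is your Gs component, so integrate that one. Examine both full traces first, and drop the inhibitor in future only if they match for this receptor at this membrane.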